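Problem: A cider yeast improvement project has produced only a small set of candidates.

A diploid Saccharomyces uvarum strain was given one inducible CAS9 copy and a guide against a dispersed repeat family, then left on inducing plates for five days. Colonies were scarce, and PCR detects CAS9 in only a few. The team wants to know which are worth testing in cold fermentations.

Action: Test candidates with and without CAS9. A missing band suggests a cell that never had the nuclease, but cutting at repeats promotes chromosome loss and loss of heterozygosity, both of which can eliminate the gene. These cells were probably altered first and then spared further damage, while their neighbors kept cutting and died.

Remove the guide construct and sequence several candidates, tallying the selected event that eliminated CAS9 apart from the others. Confirm rearrangements with long reads or chromosome gels.

To obtain more candidates, induce for two to four hours and then switch expression off. Extra days are unlikely to help, because cutting ends once Cas9 is gone. In diploid baker's yeast, expect around three alterations per clone from either schedule, with roughly a thousandfold fewer survivors from the long one.

Those figures have a narrow basis and may differ for your species and guide. Measure survival and sequence a few briefly induced clones alongside the existing ones before scaling up.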